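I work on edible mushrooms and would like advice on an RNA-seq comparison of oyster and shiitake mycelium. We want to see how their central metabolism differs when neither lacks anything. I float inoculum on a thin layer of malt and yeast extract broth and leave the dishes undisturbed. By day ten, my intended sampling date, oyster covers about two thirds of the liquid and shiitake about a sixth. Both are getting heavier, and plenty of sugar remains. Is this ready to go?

Your oyster mats occupy four times the area of your shiitake mats, so the two may be sitting in very different media by day ten. Sugar can persist and mycelium can gain weight after free amino acids have vanished. You could mistake nitrogen hunger for a species trait.

Let a broth assay set separate sampling dates. Hold batch and depth constant, reserve sterile medium, and sample each fungus from roughly 10% to 80% coverage. Filter, remove protein, and quantify free amino acids and ammonium. Express the amino acids as a fraction of the sterile value, and aim to harvest with half or more left.

Oomycete mats can reach that halfway point at only 20% coverage. Your fungi and medium need their own calibration, following whichever nutrient runs out first.

In the real experiment, test the liquid from every dish before making libraries. Decide your limits now; 40–70% remaining is plausible, although unproven. Combine qualifying mats if RNA is scarce, make sure the two fungi left comparable concentrations, and include those values in your paper.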